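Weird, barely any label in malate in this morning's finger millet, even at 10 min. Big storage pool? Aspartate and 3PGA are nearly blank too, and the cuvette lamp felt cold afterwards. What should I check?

Most likely the lamp was off or failed. Storage could dilute malate, but wouldn't leave aspartate and 3PGA blank too.

1. Measure light at leaf position with a PAR meter, since LEDs can feel cool anyway. If it's dark, check the power, timer and bulb.
2. Look at this morning's gas exchange log. Net CO2 release before the switch suggests darkness, while weak uptake under good light suggests closed stomata.
3. If light and uptake were normal, check the 13CO2 supply, switching valve and leaks, and that no scrubber sits downstream of the label.

Then repeat one leaf after 20 to 30 minutes of steady light, quenching at 60 seconds while illuminated. Aspartate and 3PGA should be clearly labelled. Finger millet is an NAD-ME type, so malate may lag even in a good run.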